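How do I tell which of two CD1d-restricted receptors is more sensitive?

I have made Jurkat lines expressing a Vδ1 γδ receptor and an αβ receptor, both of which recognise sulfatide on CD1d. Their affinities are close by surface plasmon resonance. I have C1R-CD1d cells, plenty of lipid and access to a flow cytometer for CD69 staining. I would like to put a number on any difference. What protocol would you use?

Stop your cocultures after about 4 hours. CD69 accumulates and then flattens out, so the customary overnight incubation lets a less efficient receptor catch up. Receptors about an order of magnitude apart in early sensitivity can then look identical at a dose that would have separated them the previous afternoon.

1. Verify that the lines have comparable surface CD3 and comparable ligand binding relative to CD3.
2. Try 2, 4, 6 and 20 hours once. The 4-hour recommendation has a narrow evidence base, so confirm that your stronger line has left background but has not yet levelled off, and adjust if necessary.
3. Load C1R-CD1d cells with a wide sulfatide dilution series. Put 50,000 of them with 100,000 Jurkats in each well, using three wells per condition.
4. Set up vehicle-loaded presenting cells and receptor-negative Jurkats as negative controls. Put each line on plate-bound anti-CD3 as well.
5. End everything together at the early time, including the anti-CD3 wells, where overnight stimulation could mask a slow line. A spare 20-hour plate can show whether the responses converge.
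6. Stain with a viability dye and antibodies to CD69, CD3 and CD20. Analyse live CD20-negative events to remove C1R, and examine both CD69 intensity and percentage positive.
7. Pick a response level on the rising part of both curves. Your number is the dose the weaker receptor needs to reach it divided by the dose the stronger needs. A single concentration cannot supply that ratio.

If the anti-CD3 responses disagree, you may be measuring the cells' general signalling capacity. If the receptors appear equal, harvest sooner or assay CD3ζ phosphorylation before believing it. Do not assume that the γδ receptor must be the weaker one.

To trace a real gap to part of the receptor, exchange the variable domains and repeat the early assay, leaving out any chimera with poor ligand binding or a reduced anti-CD3 response.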